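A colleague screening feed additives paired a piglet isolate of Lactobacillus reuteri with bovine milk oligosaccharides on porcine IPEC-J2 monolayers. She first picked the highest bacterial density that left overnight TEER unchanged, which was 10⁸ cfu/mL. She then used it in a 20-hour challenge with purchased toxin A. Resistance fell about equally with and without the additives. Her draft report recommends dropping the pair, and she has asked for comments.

Repeat the challenge across tenfold inocula from 10³ to 10⁸ cfu/mL, with 10⁵ as the first candidate. In overnight cocultures, lactobacilli and oligosaccharides can cooperate at low starting densities yet offer nothing above 10⁷. Her only dose lies where a real benefit could be missed.

The preliminary check seemed sensible, but excessive bacteria can leave resistance intact until toxin is added. Choosing by acidity would be no better, as a culture at pH 5 may be protecting well.

She should apply washed bacteria two hours before challenge, both alone and with an oligosaccharide concentration that protects less than 10% by itself. After dividing each final TEER by its baseline, she should score protection from 0 for toxin alone to 100 for toxin plus 20% MRS, first verifying that this reference works in her cells. The dose to confirm is where the pair's score most exceeds the sum of its ingredients' scores.

The suggested starting density is unproven for this strain and cell line. The pair may still fail, but the report should await the curve.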